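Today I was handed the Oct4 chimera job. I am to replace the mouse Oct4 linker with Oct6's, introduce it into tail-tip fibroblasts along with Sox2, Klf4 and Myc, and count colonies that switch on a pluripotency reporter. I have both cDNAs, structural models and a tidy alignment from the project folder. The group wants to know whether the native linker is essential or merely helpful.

To distinguish essential from helpful, I need to be able to believe an empty plate. That means changing nothing except the linker. My main worry is its downstream end, where it meets the homeodomain's basic cluster. Oct6's cluster is one residue longer than Oct4's. If I count back and trade equal stretches, Oct6's first arginine travels with the linker and lengthens Oct4's cluster. That might be enough to erase whatever activity remains, and the alignment would still look tidy.

First, I'll superimpose the models and find the last equivalent residue of the POU-specific domain. My swap starts right after it.

Second, I'll underline all the consecutive arginines and lysines in each parent's cluster, without letting the homeodomain annotation tell me where to start.

Third, I'll realign by hand so that the clusters begin together and finish together, which puts a gap within Oct4's.

Fourth comes the choice that matters most. My last Oct6 residue will be the one preceding its cluster, and the next will be the first of Oct4's cluster. I won't pad or trim to restore the original length.

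Fifth, I'll read through both joins in the translation. I should find Oct4's cluster with its usual residues, size and charge, and no basic neighbor donated by Oct6.

Sixth, since another alignment could call that arginine linker, I'll also build a version retaining it. If cloning time allows, I'll put a neutral residue there in a third, because it isn't established whether charge or spacing is what matters.

All versions go into the same experiment as wild type, with a blot to confirm comparable expression. I'll assign to the linker only the loss common to them. The evidence covers just this pair in mouse fibroblasts, so I shouldn't assume an effect size under our conditions. If we disagree with a published swap, I'll compare the exact junctions before anything else.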